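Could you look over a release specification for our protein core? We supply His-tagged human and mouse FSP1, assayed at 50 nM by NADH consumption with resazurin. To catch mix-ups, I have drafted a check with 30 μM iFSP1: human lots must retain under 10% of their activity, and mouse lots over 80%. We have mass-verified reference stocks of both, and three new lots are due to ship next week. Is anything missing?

Your mouse limit would probably reject good protein. Although iFSP1 is human-specific in cells, it inhibits purified mouse FSP1 in this assay, with an IC50 near 13 μM against 0.33 μM for human. At 30 μM, expect only about 30% of mouse activity to remain.

1. Titrate both reference stocks from 0.01 to 100 μM, as solubility allows, at your release substrate concentrations.
2. Divide blank-corrected rates by the solvent control and fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.
3. Move the identity check to √(human IC50 × mouse IC50), probably about 2 μM. That should leave roughly 15% of human and 85% of mouse activity.
4. Set limits from independent runs with both references on the plate, and confirm that their ranges do not overlap.
5. Resolve borderline lots by full titration or intact mass.

If you keep the 30 μM well, provisionally accept at most 10% remaining for human and 15–50% for mouse. These limits are unvalidated and the IC50 values come from one laboratory, so your curves take precedence.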